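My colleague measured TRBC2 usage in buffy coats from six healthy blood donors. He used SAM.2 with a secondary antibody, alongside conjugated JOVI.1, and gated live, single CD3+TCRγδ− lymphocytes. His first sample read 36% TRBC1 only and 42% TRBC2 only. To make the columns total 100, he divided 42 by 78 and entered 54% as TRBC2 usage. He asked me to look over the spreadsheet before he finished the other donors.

The calculation discards about a fifth of the cells. Healthy αβ T cells nearly all carry one chain or the other, so a large double-negative group probably consists of TRBC2+ cells that SAM.2 missed. Rescaling never returns them to the numerator. The loss also varies by donor and can pass for biology.

The best remedy is to repeat the co-stain with a reagent that separates better, perhaps JX1.1 or KFNM. Laboratories disagree about how well individual clones work, so he should check on several of his own donors. He needs two distinct clusters, no more than about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points of each other. He can then divide TRBC2+ cells by all αβ T cells.

If restaining is impossible and JOVI.1 gives two clean peaks, he can place a threshold in the valley and calculate 100 × TRBC1-negative αβ T cells / all αβ T cells. This would give a little over 60%, to be labeled as inferred. That fallback would be unsafe for patient samples or recently activated cells.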